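Antibody staining is supposed to tell blood cell types apart. Cultured mast cells, though, hold on to antibodies indiscriminately, probably by their granules, and get misclassified. Omitting the antibodies won't reveal this. You need matched ones that recognise nothing relevant.

Likewise, people identify a phosphatase's substrates by which peptide spots lose their phosphate staining. For reasons still unknown, even disabled enzyme can produce hits, which buffer alone would never tell you. Both fields need a control that keeps everything except the function in question.

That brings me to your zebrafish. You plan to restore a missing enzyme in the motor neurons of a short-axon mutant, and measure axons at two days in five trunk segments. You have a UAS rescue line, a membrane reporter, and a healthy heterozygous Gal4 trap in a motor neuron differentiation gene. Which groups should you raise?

Your tool brings more than expression, and a control without it would assign all its effects to the enzyme. The trap is your antibody, and possible damage to its host gene is the unwanted extra. If that shortens mutant axons, you could miss rescue; if it lengthens them, you could invent it. I only suspect this in fish, but healthy carriers don't exclude it. In flies, one copy of repo-GAL4, a lethal insertion in repo, can make an elongated mutant nerve cord nearly half again as long, possibly through lost repo function.

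Make driver-carrying mutants your baseline, then. Raise wild types, homozygous mutants with one trap copy, and their siblings with the trap plus one rescue copy. Give both mutant groups the same reporter, and estimate rescue from the difference between them, with its confidence interval.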